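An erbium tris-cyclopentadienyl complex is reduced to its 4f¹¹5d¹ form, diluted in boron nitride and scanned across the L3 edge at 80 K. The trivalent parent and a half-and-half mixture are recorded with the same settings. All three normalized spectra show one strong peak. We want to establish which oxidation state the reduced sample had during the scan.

The peak arises from exciting 2p electrons. A diffuse 5d electron barely perturbs that core, so peak position separates the states poorly. However, only the parent has a shoulder, 2–3 eV below its maximum. A shoulder adds downward curvature, producing a minimum in μ″ = d²μ/dE².

Absorption is additive and differentiation is linear, so for trivalent fraction x,

μ″ = xμ″(III) + (1 − x)μ″(II).

The mixture therefore retains a weakened minimum. Compute all three curves with identical grids and smoothing. If only the sample lacks that minimum at comparable noise, it was predominantly Er(II). Noise can hide small x, so the conclusion is qualitative.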